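A microscopist naturally assumes that cells dividing on time are unharmed by their stain. Yet live HeLa cells given the actin dye SiR-actin can divide on schedule while their membranes bulge abnormally, probably because the dye stabilises the filaments it reveals.

Microbiologists follow metal export by loading bacteria with an isotope, then adding unlabelled metal. Near growth-inhibiting doses, this addition overloads cells and can slow the isotope's exit, possibly by inhibiting them or diluting the internal label.

In both cases, something needed for the measurement changes what is measured.

**Exercise.**

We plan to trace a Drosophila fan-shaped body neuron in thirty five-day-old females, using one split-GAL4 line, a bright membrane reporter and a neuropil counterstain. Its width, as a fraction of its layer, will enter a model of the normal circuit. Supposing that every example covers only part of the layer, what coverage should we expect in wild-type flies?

**Solution.** The driver, like the dye and the added metal, is present in every living specimen, so agreement among thirty brains cannot expose its effects. Expect the same coverage or more. That direction is a particular observation: a split-GAL4 line can apparently truncate the arbors it labels, although the evidence is thin and toxicity is only a suspected cause. The model could therefore omit real connections, however bright the images.

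Compare known cell types labelled by this line with the same types in other lines. Shortening across several implicates the line. Then measure the target with an independent driver, preferably sharing neither hemidriver, keeping the reporter and protocol constant. Model partial innervation if it recurs, and use the full extent if the second driver shows it.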